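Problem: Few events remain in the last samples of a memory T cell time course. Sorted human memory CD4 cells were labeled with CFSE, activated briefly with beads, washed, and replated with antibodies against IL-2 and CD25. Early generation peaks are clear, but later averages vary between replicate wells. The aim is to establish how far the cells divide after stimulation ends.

Most people first seed more wells and pool them. That supplies more events, but the average still describes a small surviving fraction. The likely cause is IL-2 deprivation, and the remedy to test is adding IL-2 while retaining both antibodies.

Replate washed cells with 31.6 U/mL recombinant human IL-2, 5 µg/mL MQ1-17H12, and 1 µg/mL basiliximab. In naïve cells, this mixture supports survival without lengthening the division burst, despite containing about three times the IL-2 that the antibodies can neutralize. Do not expect the same without CD25 blockade.

The recipe rests on one laboratory's naïve-cell work, so memory cells need a pilot alongside antibodies-only and plain-medium wells. Take absolute live counts at replating and daily for four days. Divide the count in each generation i by 2^i to get cohort numbers. Their sum tracks survival, and their weighted average generation gives mean division number.

Accept the dose if late cohort totals improve while mean division and Myc decline match the antibodies-only wells wherever enough cells remain. Lower it if division increases. Then report the highest mean reached.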